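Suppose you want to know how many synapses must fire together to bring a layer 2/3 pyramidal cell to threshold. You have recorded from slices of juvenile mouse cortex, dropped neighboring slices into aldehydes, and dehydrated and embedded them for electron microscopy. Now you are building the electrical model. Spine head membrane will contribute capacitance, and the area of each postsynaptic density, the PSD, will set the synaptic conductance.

Those two inputs need different treatment. After that preparation, a head can be nearly a fifth narrower than it would be after high-pressure freezing, yet its PSD is just as big. So take head diameter times 1.22, head membrane times 1.49 and, if you track ions, head volume times 1.81. Take the PSD times one.

Why bother? Use the raw numbers, and you are missing about a third of the head membrane. Blow up the whole spine, and you have made every conductance around 50% too strong, so your cell fires with too few inputs. For today's question, that second mistake is the one to fear.

Now, these are opening guesses for slices like yours, and not every lab finds this difference. Check by high-pressure freezing part of each animal's tissue within minutes of dissection and freeze-substituting it. Stretch the histogram of fixed head areas until it matches the frozen one. That stretch is your membrane factor. Look at PSD lengths on their own, and then see whether your threshold count moves when you switch the correction off.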